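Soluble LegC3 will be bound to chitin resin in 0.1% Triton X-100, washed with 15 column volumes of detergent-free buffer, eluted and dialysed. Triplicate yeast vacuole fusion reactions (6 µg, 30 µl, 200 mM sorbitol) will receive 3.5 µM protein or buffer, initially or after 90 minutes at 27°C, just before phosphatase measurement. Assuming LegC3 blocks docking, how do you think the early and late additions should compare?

In this assay, vacuoles dock and fuse during the incubation, allowing proteases from one population to activate pro-Pho8p from the other. The active phosphatase accumulates and is then measured in detergent. A docking inhibitor can prevent new signal from forming, but cannot remove enzyme that has already been activated.

Since the purification uses Triton X-100, one might wonder whether carryover could rupture the vacuoles and imitate an early block. Lysis would need a concentration of very roughly 0.01% in the reaction, only tenfold below that in the binding buffer. Fifteen column volumes of detergent-free wash should reduce it by orders of magnitude, and the eluate is diluted again in the reaction. Dialysis removes Triton poorly, but the wash has already done the work, and a soluble protein offers little hydrophobic surface to carry it. The sorbitol provides the usual osmotic support, so there is no good reason to expect lysis from this preparation.

Early addition should therefore give a signal well below its buffer control, approaching background if 3.5 µM blocks docking completely. Late addition should give essentially the same signal as its buffer control, because docking, fusion and activation have already occurred. Express each set of triplicates as a percentage of the buffer added at the same time. Low early and full late signals are what a docking block predicts, and they would also show that LegC3 does not inhibit the mature phosphatase.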